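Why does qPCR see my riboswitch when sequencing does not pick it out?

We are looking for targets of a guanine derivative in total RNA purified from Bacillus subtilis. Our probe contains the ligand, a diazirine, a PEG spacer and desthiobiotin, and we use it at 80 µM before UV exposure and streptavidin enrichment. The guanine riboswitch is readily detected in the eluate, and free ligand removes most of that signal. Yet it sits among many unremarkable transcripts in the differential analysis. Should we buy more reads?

What stands out is that the PEG-desthiobiotin arm was already attached when you switched on the UV. That arm appears able to bind RNA weakly, so you may be permanently labeling much of the transcriptome. Your competition result shows that the ligand recognizes the riboswitch, but it does not tell you how much else came down. Extra reads will not improve that ratio.

Swap the arm for a compact terminal alkyne. Crosslink, precipitate, attach desthiobiotin azide through a copper click reaction, and precipitate again before denaturing and capturing. Expect the added handling to cost around half your material, and do it regardless.

Run an equivalent diazirine-alkyne lacking guanine alongside. By qPCR, it should retrieve barely any RNA, while free ligand should reduce riboswitch recovery with the real probe and leave two housekeeping transcripts alone. Then sequence both in triplicate and contrast them, initially requiring log₂ fold change above 0.5 and adjusted p below 0.05.

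This explanation has thin support beyond one riboswitch system. To test it, measure capture by your present construct without guanine at 80 µM.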